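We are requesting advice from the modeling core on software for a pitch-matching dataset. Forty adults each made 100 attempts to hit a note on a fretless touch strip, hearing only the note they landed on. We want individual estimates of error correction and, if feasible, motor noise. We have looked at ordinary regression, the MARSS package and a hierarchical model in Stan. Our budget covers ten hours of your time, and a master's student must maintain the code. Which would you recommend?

I recommend a small hierarchical model in Stan, because 100 attempts per person is thin for separating correction from noise, and pooling across 40 people helps.

Work in signed cents. Give each person a starting offset, a correction rate and execution noise, with retention fixed at 1 and one shared ratio of planning to execution noise. Use a Kalman filter likelihood and non-centered priors.

Fit each person's settled attempts, because large early errors mainly reflect learning where the note lies and can drive the rate. Expand a window backward from the last ten attempts and keep the one whose robust mean error has the narrowest confidence interval. This is a heuristic, so check that those errors are flat and near zero.

- Spend two hours plotting the data, selecting windows and checking for pitch-tracking or recording errors.

- Allow three to build and fit the model.

- Use three to simulate datasets like yours and check that individual parameters are recovered.

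- Keep two for handover, with one Stan file, one R script and pinned package versions that the student runs unaided.

MARSS is the better choice if the student knows R but has no Stan support, though separate fits will be noisier and some variances may collapse to zero. Regressing error change on error in the settled window gives only an index, to be compared with shuffled errors, since pure noise yields a rate of 1.

If recovery is poor, as it may well be with settled data, report group-level correction and each person's late-trial standard deviation as overall variability. Even in the model, motor noise will partly reflect pitch perception. In future data, small random pitch shifts would give a rate that is much easier to estimate, though it measures correction of imposed errors.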